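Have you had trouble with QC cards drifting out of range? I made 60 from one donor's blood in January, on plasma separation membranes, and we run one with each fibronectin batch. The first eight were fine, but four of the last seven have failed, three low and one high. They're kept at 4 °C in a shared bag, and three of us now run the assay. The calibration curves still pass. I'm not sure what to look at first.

I'd look first at moisture in the shared bag. Opening it cold lets water condense on the cards, and fibronectin can become harder to extract as they age. That fits good early runs followed by mostly low ones. The high result suggests some handling variation too, and passing curves don't clear either cause, since liquid calibrators skip storage and extraction.

Check the desiccant, then plot all 15 results by date, marking operator and reagent lot. A decline across everyone suggests storage, while failures following one person suggest cutting or extraction. If your cards are glass-fiber lateral-flow strips, ask where each person cuts, because the first 5 mm beyond the red cells can yield nearly twice as much protein per area as the rest. Limits based on just eight runs may also be too tight, so see how large the misses are.

Next, have each of you extract two cards on the same day and run them on one plate, alongside freshly made, dried cards and their matching liquid plasma. Poor agreement among only the old cards implicates storage or uneven original loading. Differences between people call for agreeing on cut position, extraction time and mixing. On those strips, try one piece from about 5 to 20 mm beyond the red cells, confirm that you then agree, and reset the limits for that cut. If all card recoveries are low, replace the extraction buffer.

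If the cards are at fault, make a new lot, dry it thoroughly and freeze it at minus 80 °C in individual foil pouches with desiccant. Let each reach room temperature before opening. Meanwhile, hold the four failed batches, and check whether study cards were stored the same way.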